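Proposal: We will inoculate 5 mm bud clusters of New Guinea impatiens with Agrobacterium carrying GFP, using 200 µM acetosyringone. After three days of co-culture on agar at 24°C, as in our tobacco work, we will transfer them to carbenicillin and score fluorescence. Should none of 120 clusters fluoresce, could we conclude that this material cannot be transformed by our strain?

Review: The plan gives unfamiliar material a single chance, timed for a quick responder. Under such a cutoff, the slow and the incapable give the same result. Cattle bacteria that make hydrogen sulfide slowly, for instance, get classed as non-producers at three days, although many test positive by five.

Here the cutoff is the antibiotic transfer. A blank would show only that three days was insufficient under these conditions, and a usable plant might be abandoned.

Bud clusters of the related Impatiens walleriana give little or nothing after two or three days, yet transform well after six or seven, for unknown reasons. That justifies a suspicion about your species. Compare three, five, six, seven and nine days, with four plates of ten clusters each, and repeat. Replace the agar with filter paper dampened with about 40 µL of medium, which restrains the bacteria on walleriana for up to ten days. Score GFP, browning and overgrowth at one fixed time after inoculation.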